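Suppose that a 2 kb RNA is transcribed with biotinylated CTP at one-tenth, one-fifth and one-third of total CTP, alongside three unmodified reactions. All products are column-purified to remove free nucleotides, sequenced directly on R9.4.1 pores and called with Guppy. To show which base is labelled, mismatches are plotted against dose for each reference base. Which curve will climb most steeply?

Solution. Interference from leftover biotin-CTP can be dismissed, because purification removes it. The difficulty is that blame is assigned to single letters from a measurement that spans several. In any such measurement, a letter that is barely distinguishable to begin with may be the first lost when its surroundings change.

The span here is about five nucleotides, and the least secure letter is U. That explanation is untested, but the behaviour is known: biotinylated cytidine adds mismatches mainly at U. Expect the U curve to be steepest, with an orderly dose dependence that makes the wrong assignment persuasive.

The curves therefore demonstrate dose response without identifying the base. For that, take the one-third sample and compute mismatches / (matches + mismatches) at each position. Subtract the corresponding control rate, exclude poorly covered sites, and rank the rest. Compare the composition of the highest 5% with that of the lowest 5% and the entire transcript. C should be enriched at the top, and remain so when the cutoff is moved.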